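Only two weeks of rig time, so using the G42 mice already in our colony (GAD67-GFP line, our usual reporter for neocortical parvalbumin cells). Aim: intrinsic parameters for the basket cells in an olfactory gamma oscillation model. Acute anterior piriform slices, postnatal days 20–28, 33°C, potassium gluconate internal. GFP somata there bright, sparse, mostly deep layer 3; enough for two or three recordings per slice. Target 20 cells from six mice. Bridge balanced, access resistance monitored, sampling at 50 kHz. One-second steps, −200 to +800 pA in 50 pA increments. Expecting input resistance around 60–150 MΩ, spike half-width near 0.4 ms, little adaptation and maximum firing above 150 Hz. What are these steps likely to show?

Your recording settings should capture fast spiking if it is there. Sampling at 50 kHz gives 20 points across a 0.4 ms spike, and at 33°C and postnatal days 20–28 the phenotype should be recognizable, though still maturing. Even at 60 MΩ, 800 pA gives a nominal 48 mV depolarization, enough to cross threshold, although the leakiest cells may not reach their maximum rate.

Those expected values, however, assume that the green cells are parvalbumin basket cells. G42 does not report parvalbumin expression directly. It is a GAD67 transgene whose restriction to a subset of interneurons depends on the construct and its insertion site, so its selectivity in neocortex need not carry over to piriform, which is paleocortex.

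Does what you see settle that? Brightness says nothing about identity. Layer 3 contains fast-spiking cells, but also somatostatin and other regular-spiking multipolar interneurons. I would also expect a good basket cell reporter to label cells in and near layer 2, where their densely packed targets lie. Sparse labeling mostly in deep layer 3 suggests either a narrow subset or a different population.

There is therefore a substantial risk that your steps will show something other than classic fast spiking, with higher input resistance, broader spikes, adapting or irregular trains, and peak rates below 150 Hz. I lean toward a mixed or mismatched sample, though position alone cannot predict the firing pattern. Averaging those cells could give your gamma model the wrong time constant and gain, while keeping only the fast ones would partly select the answer you expected.

Before the rig time starts, stain piriform sections from one of your G42 mice of this age for parvalbumin, using neocortex in the same sections as the positive control. Use GFP for targeting only if the overlap is high, and otherwise target large multipolar somata in deep layer 2 and layer 3 regardless of fluorescence. Then record with biocytin, so that the model's parameters come from cells with basket axons around layer 2 somata.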